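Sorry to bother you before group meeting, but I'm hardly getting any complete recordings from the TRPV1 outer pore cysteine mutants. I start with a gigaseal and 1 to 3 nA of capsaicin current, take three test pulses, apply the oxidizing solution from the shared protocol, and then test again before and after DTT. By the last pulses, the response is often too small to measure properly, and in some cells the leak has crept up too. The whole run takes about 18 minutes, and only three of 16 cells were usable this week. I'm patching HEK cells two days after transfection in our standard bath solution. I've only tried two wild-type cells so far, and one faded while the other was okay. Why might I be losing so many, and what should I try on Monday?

My best bet is calcium-dependent desensitization, assuming your standard bath contains the usual 2 mM calcium. Repeated capsaicin pulses cause this readily, and it would explain the fading wild-type cell. The leak may simply reflect seals aging over 18 minutes.

On Monday, I would try this:

1. Omit bath calcium, add 1 mM EGTA and keep 1 to 2 mM magnesium. Seal in normal bath before switching, with 5 to 10 mM EGTA and 2 to 4 mM MgATP in the pipette. If your oxidant is copper phenanthroline, leave EGTA out of that solution because it binds copper.
2. Run three wild-type and three mutant cells through the full timing with vehicle only. Stable responses suggest you can proceed.
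3. Add the oxidant back. If leak or fading returns in wild type too, cut the concentration five- to tenfold. If only mutants fade and fresh DTT restores them, that may be your disulfide. If DTT fails and your oxidant is peroxide, it may be irreversibly oxidizing an unpaired cysteine, so check each single mutant for the same loss.
4. Shorten the run toward ten minutes, using brief pulses of about 1 µM capsaicin with full washout.

If vehicle cells still fade, try perforated patch, or use less DNA and record a day after transfection.

Before group meeting, check your first three pulses in this week's traces. Shrinkage before any oxidant points to desensitization or rundown, and would make a useful slide.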